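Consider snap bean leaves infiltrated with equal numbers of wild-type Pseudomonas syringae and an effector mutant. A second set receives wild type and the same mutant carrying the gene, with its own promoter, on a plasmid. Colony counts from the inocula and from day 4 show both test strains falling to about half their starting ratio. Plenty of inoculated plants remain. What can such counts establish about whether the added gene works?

Each population multiplies by the exponential of its accumulated net growth rate, r. Dividing the output test/wild-type ratio by the input ratio therefore gives an index obeying

ln CI(T) = ∫₀ᵀ [r_test(t) − r_wild(t)] dt.

Day 4 thus says nothing about later gains, and plasmid-complemented strains can catch up after total numbers level off. Harvest both sets again around days 7 and 14, designating the latter as decisive. Rescue means the complemented CI significantly exceeds the still-attenuated mutant's, reaching about 1 if complete. Evidence for these dates is sparse, so confirm that your last harvest lies well into the plateau.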